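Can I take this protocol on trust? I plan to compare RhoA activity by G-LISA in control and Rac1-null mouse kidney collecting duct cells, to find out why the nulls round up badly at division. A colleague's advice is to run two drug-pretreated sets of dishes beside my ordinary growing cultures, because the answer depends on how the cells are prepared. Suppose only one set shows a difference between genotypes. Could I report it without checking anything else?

Best answer: Trust the design, but check the arrest before reporting a difference. In these cells, RhoA activity looks normal in asynchronous and G1/S cultures and exceeds that of controls after G2 arrest with RO-3306. Growing cultures alone would have you dismiss RhoA, despite their high myosin phosphorylation.

Leave one set of both genotypes untreated. Give the second two 18-hour blocks in 2 mM thymidine, with a 9-hour release between them. Give the third 2 µM RO-3306 for 20 hours and lyse it as the block ends. Nulls reach mitosis about 15 minutes after washout, whereas controls take up to an hour, so waiting mismatches the phases. Compare null with control within each treatment.

The check takes a few matched wells. DNA content and cyclin B1 should show equal G2 enrichment, and phospho-histone H3 should be no higher in the nulls.

The drug might itself produce the difference, so a rise in naturally cycling G2 cells remains unproven. If your wells pass, report the increase as "higher RhoA activity after RO-3306 arrest."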